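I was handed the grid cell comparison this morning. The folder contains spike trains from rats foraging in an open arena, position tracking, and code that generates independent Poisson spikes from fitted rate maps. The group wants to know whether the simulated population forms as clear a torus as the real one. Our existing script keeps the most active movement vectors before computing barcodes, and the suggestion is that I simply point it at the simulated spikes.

What would that script be selecting? In the animals, it probably catches crests of shared rhythms, when patterns are most dependable. In the simulation, it collects lucky spike counts and concentrates noise. I would be handicapping the model, and higher firing rates would not rescue it. Switching to random times would just handicap the recording instead.

So my main figure needs both selections for every dataset, with 15,000 vectors apiece. I also need a rhythmic simulation. I'll read the frequencies off our spike spectra, likely near 4 and 8 Hz, sum the cosines, rectify, scale to mean one, and multiply every cell's rate by that signal. If the explanation holds, this version will favor high activity as the recordings do. The mechanism isn't settled, so that is worth checking.

Everything then gets six principal components, density reduction to 1,200 points, and homology through H2. I'll compare both H1 and H2 with shuffles and repeat across roughly 20 simulations and draws. If the winner changes with the selection, I'll report that as the finding.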